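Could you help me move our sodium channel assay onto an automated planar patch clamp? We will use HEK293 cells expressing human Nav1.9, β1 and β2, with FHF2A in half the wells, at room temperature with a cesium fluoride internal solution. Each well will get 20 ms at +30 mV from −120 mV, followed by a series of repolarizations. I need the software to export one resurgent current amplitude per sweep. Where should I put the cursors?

Use two measurement regions. Repolarized Nav1.9 carries a slow, sustained current with or without FHF2A, and you should expect that on a planar chip too. A single search for the largest current after the tail could score your control wells as positive. The resurgent current added by FHF2A is a brief, much earlier hump.

Make the repolarizations 1 s long, covering +10 to −100 mV. Subtract linear leak estimated where the channels are closed. Then overlay normalized traces from both groups near −85 mV, where the hump is largest.

Open the first region at 4 ms and close it before slow current develops in the controls. That start is workable but can miss the true peak, so look at the traces and confirm that your instrument's tail has cleared. Divide the region's largest inward current by that well's peak transient at −30 mV.

Put the second region after 990 ms. Don't use it as a baseline, because the slow current develops after the hump and subtracting it would understate resurgence. Export the two values in separate columns.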